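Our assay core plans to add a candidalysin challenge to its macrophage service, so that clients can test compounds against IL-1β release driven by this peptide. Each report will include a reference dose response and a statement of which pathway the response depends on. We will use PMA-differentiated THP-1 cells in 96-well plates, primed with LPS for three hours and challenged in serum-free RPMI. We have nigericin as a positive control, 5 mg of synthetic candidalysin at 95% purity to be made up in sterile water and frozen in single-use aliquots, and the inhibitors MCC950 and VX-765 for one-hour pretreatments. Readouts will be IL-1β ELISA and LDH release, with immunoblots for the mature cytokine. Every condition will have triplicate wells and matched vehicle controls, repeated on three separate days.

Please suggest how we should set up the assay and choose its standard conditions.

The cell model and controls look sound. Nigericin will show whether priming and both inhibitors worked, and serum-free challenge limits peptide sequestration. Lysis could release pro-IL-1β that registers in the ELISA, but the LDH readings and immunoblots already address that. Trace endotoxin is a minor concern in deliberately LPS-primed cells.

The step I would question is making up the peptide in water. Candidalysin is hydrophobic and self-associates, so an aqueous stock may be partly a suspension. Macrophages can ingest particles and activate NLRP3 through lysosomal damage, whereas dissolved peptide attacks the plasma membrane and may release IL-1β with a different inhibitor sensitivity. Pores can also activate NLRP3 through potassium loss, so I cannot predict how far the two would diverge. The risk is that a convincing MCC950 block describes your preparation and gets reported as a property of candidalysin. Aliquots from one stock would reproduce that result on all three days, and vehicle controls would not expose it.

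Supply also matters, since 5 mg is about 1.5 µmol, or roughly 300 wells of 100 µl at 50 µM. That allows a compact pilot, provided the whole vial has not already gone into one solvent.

Would a dose range suited to a suspension still suit the peptide once it dissolves? More available peptide should shift the curve downward in dose, but the size of the shift has to be learned by trying it. Candidalysin prepared in DMSO can be roughly ten times more potent, with IL-1β strong near 1 µM and falling at higher doses, probably through cytotoxicity. Its response can also resist NLRP3 and caspase-1 inhibitors. Laboratories do not all agree, so confirm both points in your cells.

I would dissolve dry peptide straight into neat DMSO at 1 mM and test about 0.1 to 10 µM for three hours, with and without each inhibitor, matching all wells at 1% DMSO. Check the working dilutions for microparticles under the microscope, and run a small water-prepared portion alongside to see whether the solvent changes inhibitor sensitivity. Standardise on a rising-limb dose of the particle-free preparation that yields mature IL-1β, and state the pathway for that preparation only.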